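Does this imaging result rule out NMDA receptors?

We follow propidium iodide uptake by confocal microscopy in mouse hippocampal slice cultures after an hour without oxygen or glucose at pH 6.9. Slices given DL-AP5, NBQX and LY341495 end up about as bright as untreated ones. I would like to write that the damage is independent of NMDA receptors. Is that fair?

Best answer: Not yet. At this pH, the L-AP5 in your mixture enhances acid-sensing ASIC1a channels, which can kill neurons. Replace the racemate with 50 µM D-AP5. Even then, receptor blockers can raise extracellular glutamate during deprivation, and glutamate also enhances ASIC1a. So assay glutamate in the medium, and image vehicle and D-AP5 slices, each with and without 100 ng/mL psalmotoxin-1 to inhibit the channel. Protection seen only with ASIC1a inhibited suggests a hidden NMDA receptor contribution. Whether L-AP5 itself cancels protection is unproven, but you can test the isomers separately.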